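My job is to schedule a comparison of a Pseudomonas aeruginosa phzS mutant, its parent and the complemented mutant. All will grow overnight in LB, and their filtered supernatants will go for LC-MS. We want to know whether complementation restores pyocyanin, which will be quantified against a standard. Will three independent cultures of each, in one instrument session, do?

This involves medium from a blocked pathway, and it is tempting to assume that such medium is full of the last intermediate. It may contain hardly any. With phzS mutants, 5MPCA can be missing for unexplained reasons, though labs disagree. If I needed it, I would check by LC-MS and turn to E. coli expressing phzA-G, phzM and late-frameshifted phzS, grown at 30 °C with selection, adding 5 mM dithiothreitol to its filtrate for activity.

A shortage matters only if the conclusion rests on 5MPCA, however. Mine rests on pyocyanin at m/z 211.0866, far from 5MPCA at 239.0815. The mutant may well lack both, and the test of restoration would read the same. I'll book one session, run the nine samples in random order with standards and blanks, and compare pyocyanin across the strains.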